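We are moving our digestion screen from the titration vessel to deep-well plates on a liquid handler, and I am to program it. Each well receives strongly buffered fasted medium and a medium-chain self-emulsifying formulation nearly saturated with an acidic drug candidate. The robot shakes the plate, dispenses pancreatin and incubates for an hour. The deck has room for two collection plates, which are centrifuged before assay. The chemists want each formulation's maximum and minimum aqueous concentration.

The obvious program would collect once at the start and once when incubation finishes. But wells hold the same chemistry as the vessel. Drug can leave as dense oil and precipitate soon after lipase arrives, then partly come back, so my last collection could badly overstate the minimum.

I will fill the first plate just before dispensing enzyme, when drug in fine droplets still counts as aqueous. The second will contain lipase inhibitor and receive samples about 5 minutes after each well's own enzyme addition.

That timing has thin support beyond one acid and its salts. I will pilot dispersion and 5, 10, 15, 30 and 60 minutes at our plate loading and enzyme activity, then adopt the lowest point.

I will reserve unspun portions, spin both plates identically and set the tips above the settled oil. Dilution-corrected values of 100 × aqueous / total should be near 100 first and much lower second. If they are not, I will recheck the time course. Across different loadings, I will compare absolute concentrations.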